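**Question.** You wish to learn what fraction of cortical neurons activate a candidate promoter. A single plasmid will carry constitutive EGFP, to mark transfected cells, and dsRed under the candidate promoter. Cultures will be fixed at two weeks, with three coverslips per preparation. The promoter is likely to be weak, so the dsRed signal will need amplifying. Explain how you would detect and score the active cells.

**Model answer.** A scarce target must be detected in cells that all contain an abundant second marker. In that arrangement, any binding of the detection reagent to the abundant marker adds false positives to the very population being scored. Immunostaining is the natural way to amplify dsRed, but binding to EGFP would make silent cells look active. A selective promoter could then be reported as active in almost every neuron.

Some rabbit anti-RFP antibodies do recognise EGFP, so double staining shows co-expression only once the chosen antibody is validated. Untransfected cells cannot do this, because they lack EGFP. Native dsRed would confirm bright cells but could miss the weak ones of interest.

I would therefore transfect controls with a version of the plasmid lacking dsRed, giving comparable EGFP levels, and others with constitutive dsRed alone. Both would receive all antibodies and the experimental imaging settings. If EGFP-only cells showed red that vanished on omitting anti-RFP, I would replace the antibody and repeat. With thresholds that leave EGFP-only cells negative and dsRed-only cells detectable, I would then count the red-positive fraction of green neurons.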